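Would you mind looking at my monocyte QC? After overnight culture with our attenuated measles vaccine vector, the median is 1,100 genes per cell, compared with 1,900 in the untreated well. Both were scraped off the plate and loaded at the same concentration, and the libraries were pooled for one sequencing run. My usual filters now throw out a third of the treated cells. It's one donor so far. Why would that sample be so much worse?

My best bet is that the vector left the monocytes stressed or more adherent, so scraping damaged them more.

1. Damage would show as high mitochondrial fractions and more ambient RNA. Next time, use low-attachment plates, lift with cold PBS/EDTA and check viability before loading.

2. Pooling doesn't guarantee equal depth. Compare reads per cell first, and if the gap disappears after downsampling, sequence the treated library further.

3. The drop may be biological if low-count cells have normal mitochondrial fractions and strong interferon or viral expression. Add the vector to your reference to check.

For now, set thresholds per sample, starting around 300 to 500 genes, and inspect what you discard, since it may include the infected cells. Repeat with two more donors, adding an earlier harvest.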